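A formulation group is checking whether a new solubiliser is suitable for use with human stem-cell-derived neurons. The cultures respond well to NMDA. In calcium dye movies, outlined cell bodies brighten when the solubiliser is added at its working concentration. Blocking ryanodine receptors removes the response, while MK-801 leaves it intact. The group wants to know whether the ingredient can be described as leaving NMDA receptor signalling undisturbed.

Picture the neuron as two compartments. The mean signal over its area is

F(all) = a × F(somata) + (1 − a) × F(neurites),

where a is the fraction of cellular pixels in somata. Outlining cell bodies sets a to one and discards the second term. Ryanodine-sensitive stores are abundant in the retained compartment, while NMDA receptors cluster in the discarded one. Both inhibitor results can thus hold alongside considerable NMDA receptor influx. The procedure follows from this gap.

First, recover the missing term. Focus on fields containing processes, and use fixed rules on baseline images to mask somata, neurites and all cellular area. The total alone is insufficient because bright somata can swamp it. Verify that each mask detects NMDA. Subtract background and calculate (F − F₀)/F₀, where F₀ is that mask's baseline, at about one and five minutes to catch late block.

Second, the balance of sources can vary with dose. Cross vehicle and several solubiliser concentrations with no blocker, 0.5 µM MK-801, store blockade, and both. Confirm that MK-801 stops a glutamate response. For stores, try 200 µM ryanodine with 2.5 µM bastadin 12, as ryanodine may not suffice.

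Third, and most decisively, fluorescence mixes entry with release, so entry needs its own measurement. Give ⁴⁵Ca with the solubiliser for ten minutes under those conditions, rinse with ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count. Whole-well fluorescence is too insensitive and prone to drift to replace this.

Fourth, counts contain basal plus evoked uptake, and blockers alter the basal part. Removing it gives

Fractional block = 1 − (solubiliser with blocker − blocker alone)/(solubiliser − vehicle).

If MK-801 blocks evoked uptake, NMDA receptors are engaged, possibly indirectly. Persistence under store blockade suggests that entry does not require release. Counts and fluorescence are different quantities and cannot jointly yield source percentages. The compartment explanation rests on narrow evidence, so check it against the neurite traces in these human cells.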